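Lrig1-CreER is meant to tag the upper fibroblasts of embryonic mouse skin so that we can follow their descendants. Induce it efficiently, however, and deeper fibroblasts carry the tag too. Perhaps they express the gene weakly, or perhaps cells mix. Either way, you could wrongly announce that your treatment made cells migrate.

Now take the synapsin promoter, used to restrict a delivered gene to neurons. In a newborn gerbil's inner ear it can also drive expression in most inner hair cells, possibly because the local dose is high. Thin sections easily miss them. Both tools reach further than their reputations suggest.

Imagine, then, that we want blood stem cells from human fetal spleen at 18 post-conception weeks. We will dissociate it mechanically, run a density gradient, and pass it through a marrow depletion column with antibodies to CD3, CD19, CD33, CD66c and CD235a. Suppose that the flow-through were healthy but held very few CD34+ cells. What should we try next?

Notice that we have let markers characterised in one organ and age decide identity in another. Whatever else expresses them gets treated as the target. Our myeloid antibodies are the tag and the promoter, and primitive cells may be the deep fibroblasts and hair cells. We could declare the spleen poor in progenitors while they sit on the column.

Why suspect those antibodies? Because in second-trimester fetal liver, CD66c, just like CD33, is found across much of the CD34+ compartment. That doesn't establish the same for spleen, so let's look. Count CD34+ cells in the input, flow-through and retained fraction. Stain undepleted cells with each lineage antibody separately, together with CD34, CD38, CD45RA, CD90 and CD49f, using fluorescence-minus-one controls from that spleen. Then calculate how much of the stem cell gate each would remove, and withhold CD66c and CD33 unless the answer is next to nothing.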